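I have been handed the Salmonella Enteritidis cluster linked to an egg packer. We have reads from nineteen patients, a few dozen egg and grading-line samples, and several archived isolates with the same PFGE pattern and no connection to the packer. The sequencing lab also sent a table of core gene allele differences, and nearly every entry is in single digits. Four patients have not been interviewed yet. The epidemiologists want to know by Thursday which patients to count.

What matters most is to decide membership by clade on a rooted neighbor-joining tree. Drawing a cutoff through that table is tempting, but one lineage can reach several unconnected producers. An outsider may then be fewer alleles from the packer's isolates than they are from each other. UPGMA won't protect me, because it assumes equal evolutionary rates and can attach that outsider before a divergent true member. Neighbor joining allows unequal rates.

I'll keep all the egg and line isolates, so I can tell shared variants from individual ones. The archived isolates will be my unrelated controls. I still need an outgroup, perhaps the same sequence type with another PFGE pattern.

Next I'll call alleles both with and without assembly, combine the calls, and ignore missing loci pairwise. Assembly-based calls alone should also serve, but assembly-free core calls alone can mislead even neighbor joining.

After rooting on the outgroup, I'll provisionally count patients inside the clade holding the source isolates and linked cases, with distances reported alongside. I won't decide from a minimum spanning tree, which can leave the boundary ambiguous.

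Only a handful of loci may define that clade, so I must confirm it with whole-genome MLST, SNPs, or both. For SNPs, I'll map to a close, preferably closed genome, filter variants occurring three or more within 1,000 bases, and build a bootstrapped maximum likelihood tree. Then I'll recount SNPs without the outgroup.

Finally, I'll list the variants separating each excluded isolate from all members. Where methods disagree, I'll inspect reads, since indels, intergenic changes and tandem repeats are counted differently. Interviews and traceback will help settle the list.

This approach rests on limited Listeria experience, and neighbor joining could still fail. My check is whether the archived controls fall outside the clade in both analyses.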